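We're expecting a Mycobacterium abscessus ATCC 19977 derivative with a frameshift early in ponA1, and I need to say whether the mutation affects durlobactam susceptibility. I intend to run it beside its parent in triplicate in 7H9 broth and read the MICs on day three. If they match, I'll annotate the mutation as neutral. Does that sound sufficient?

The ponA1 frameshift is what catches my eye. Losing PonA1 raises the durlobactam MIC over sixteenfold on five-day 7H10 agar, but twofold at most in your assay, so matching triplicates would prove little.

Use agar dilution. Spot 15 µL of each strain at OD600 0.05 onto 7H10 containing twofold steps from 1 to 128 mg/L, include drug-free wells, and read on day five.

If the MIC repeatably rises fourfold or more, a reasonable working cutoff, report resistance on agar regardless of broth. If agar also shows no shift, report no detectable change.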